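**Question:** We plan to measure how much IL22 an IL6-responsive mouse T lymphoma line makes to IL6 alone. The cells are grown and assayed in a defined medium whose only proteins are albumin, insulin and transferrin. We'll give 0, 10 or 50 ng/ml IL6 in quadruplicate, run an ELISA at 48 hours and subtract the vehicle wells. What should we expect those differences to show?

**Best answer:** Whenever you credit a response to one ingredient, ask what else is in every well. Subtraction removes what a background ingredient does separately, but leaves any help it gives the stimulus.

In lymphocyte cultures, a candidate is IL7, added for survival. It can induce almost no IL22 itself and still amplify a weak dose of IL6, making IL6 look too effective. For that to happen, though, the cells have to meet IL7. Your medium contains none, either during the assay or during growth beforehand, and it supplies no TNFα or IL1β.

Your differences will therefore show the effect of IL6 as the sole added cytokine, probably with more IL22 at 50 ng/ml than at 10. Run the three doses and subtract vehicle as planned.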